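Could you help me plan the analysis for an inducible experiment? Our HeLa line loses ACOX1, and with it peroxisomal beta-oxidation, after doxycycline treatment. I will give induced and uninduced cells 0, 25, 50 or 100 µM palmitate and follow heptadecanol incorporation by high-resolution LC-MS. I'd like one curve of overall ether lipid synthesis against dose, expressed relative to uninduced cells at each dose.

Plan on two curves, with ether PE deciding whether synthesis recovers. Palmitate can return PE labeling to nearly normal in deficient cells without moving their ether PC. It also suppresses ether PC labeling in normal cells. Your combined curve would blend a diluted recovery with a shrinking denominator.

1. At every dose and induction state, pair 24 hours of 40 µM heptadecanol with a vehicle control.
2. Add PE(14:0/14:0) and PC(14:0/14:0) at extraction. Measure PE(O-39:7) and PC(O-37:4), checking that both give strong signals that build over time.
3. Express each as its area ratio to the class standard, times standard amount, per mg protein. Deduct the paired vehicle value and plot arbitrary units.
4. Look for a PE increase over induced cells without palmitate. Show uninduced cells at both zero and the matching dose as references.
5. Put PC in a supporting panel. If it falls while palmitoyl diacyl PC climbs, suspect altered PC composition before pathway inhibition, although the mechanism remains unsettled.

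The split is not established across doses, so inspect both classes, including other labeled ether PEs, at each concentration.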